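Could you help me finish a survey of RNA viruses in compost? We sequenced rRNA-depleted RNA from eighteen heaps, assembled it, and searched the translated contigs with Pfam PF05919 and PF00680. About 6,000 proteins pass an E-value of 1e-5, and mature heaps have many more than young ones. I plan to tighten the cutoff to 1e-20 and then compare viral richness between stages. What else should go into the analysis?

Classify the hits before comparing heaps. The alignments behind both profiles have included reverse transcriptase (RT) relatives, so bacterial group II intron proteins can match well, even at 1e-20. Your trend could reflect a change in bacteria.

1. Build a tree from each profile's source alignment, and use members of known function to identify the RT and RNA-dependent RNA polymerase (RdRp) groups.
2. If both occur, build a profile from each. Score every hit against both and subtract the RT bit score from the RdRp bit score.
3. Keep positive differences. Leave near ties unresolved, setting that margin with known RTs and RdRps withheld from training.
4. Even if the alignments prove clean, remove proteins with strong RT BLAST matches or RT-like PalmScan cores.
5. Require two further supports, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp. Include RTs in any candidate tree.

Record the losses per heap at each step, and calculate richness from the survivors.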